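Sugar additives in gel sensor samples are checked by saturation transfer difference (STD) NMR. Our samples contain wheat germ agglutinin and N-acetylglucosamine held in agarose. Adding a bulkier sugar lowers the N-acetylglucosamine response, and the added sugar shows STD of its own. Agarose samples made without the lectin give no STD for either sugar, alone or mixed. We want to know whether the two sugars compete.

A falling STD is ambiguous when it comes from fibres assembled from exchanging small molecules, because an additive can join them and change both the amount of solid and the exchange rate. Here the blanks show that the response depends on the lectin, which has a fixed number of sites. Use the ordinary competition analysis.

1. Hold lectin concentration, reporter sugar concentration, pH and temperature constant while titrating the additive, so that dilution cannot mimic displacement.
2. Irradiate protein resonances well away from sugar peaks, to avoid saturating either ligand directly.
3. Calculate STD = (I₀ − Isat)/I₀ from reference and saturated intensities at several saturation times. Fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k, since initial slopes limit relaxation and rebinding bias.
4. Read a progressive fall in the reporter's slope as evidence of competition, because occupied sites are unavailable to it.
5. Add excess N-acetylglucosamine and check that the additive's response falls, since competition should work in both directions.

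There is no need to measure incorporation into the agarose.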